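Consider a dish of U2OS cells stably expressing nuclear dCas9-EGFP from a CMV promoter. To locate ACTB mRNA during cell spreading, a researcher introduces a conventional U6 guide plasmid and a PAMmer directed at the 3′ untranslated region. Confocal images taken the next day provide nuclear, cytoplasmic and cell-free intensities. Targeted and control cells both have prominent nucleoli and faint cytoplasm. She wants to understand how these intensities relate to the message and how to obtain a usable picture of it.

Begin with what carries fluorescence outward. Let D be the amount of dCas9 and G the amount of available guide. Each protein needs one guide, so the loaded amount L cannot exceed the smaller of D and G. Loaded protein, helped by the PAMmer, binds mRNA and leaves the nucleus with it.

The remainder, D − L, is equally fluorescent. It gathers in nucleoli, and some leaks into the cytoplasm. When G is much smaller than D, guide caps the signal while surplus protein sets the background. An abundant target cannot lift that cap, and longer exposure scales both terms. It follows that G must rise and, if possible, D must fall.

1. Raise G with six cassettes on one plasmid, each comprising a U6 promoter, the ACTB spacer, a scaffold and a Pol III terminator. Include a separate mCherry marker.
2. Because repeats are troublesome, use Gibson assembly with unique linkers, grow the plasmid in recombination-deficient bacteria, and verify the cassette count. Retain one-copy and three-copy versions.
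3. Lower D with Tet-On expression. Start near 1 µg/mL doxycycline 12 hours before transfection, adjusting until nuclei are visible and cytoplasm is dark without guide.
4. Deliver plasmid and PAMmer, and image about 24 hours later.
5. For about 100 mCherry-positive cells per condition, compute R = (C − B)/(N − B), where C and N are mean cytoplasmic and nuclear intensities and B is background. R should climb with cassette count and exceed its value for non-targeting plasmids of equal count.
6. Establish specificity through smFISH colocalization and loss of signal with a PAM-proximal mismatch. Confirm that ACTB RNA and protein levels are unaffected.

This argument infers guide shortage from protein localization, and its support comes mainly from abundant transcripts in U2OS cells. Six is not a proven optimum, and one cassette can suffice in other expression systems, so let the series in step 5 decide.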